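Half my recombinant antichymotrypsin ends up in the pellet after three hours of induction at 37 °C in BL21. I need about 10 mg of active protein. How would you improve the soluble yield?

Lower the induction temperature first, because serpins misfold and polymerise readily when made quickly at 37 °C. With half already soluble, a modest improvement and a bigger culture should get you there.

1. Grow to an OD600 of about 0.6, cool to 18 to 20 °C, and induce with 0.1 to 0.2 mM IPTG for 16 to 20 hours. Start with 2 litres, and keep a small 25 °C, six-hour culture for comparison.
2. Lyse thoroughly on ice in 50 mM Tris, pH 8, with 150 to 300 mM NaCl. Unbroken cells can masquerade as insoluble protein.
3. Purify promptly by nickel affinity if it is His-tagged, or by anion exchange after lowering the salt. Finish with size exclusion to remove polymers.
4. Titrate against chymotrypsin of known active concentration, aiming for close to one inhibitor per enzyme, and check for an SDS-stable complex. Cleaved and latent forms are soluble but inactive, so count your 10 mg by activity.

Keep the protein cold, at around 1 to 2 mg/mL, and snap-freeze single-use aliquots, since warmth and high concentration encourage polymerisation.

If cooling barely helps, simply scale up, or try a SUMO fusion or GroEL/ES coexpression if you need repeated preps. I would leave refolding until last, as it often gives inactive material.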